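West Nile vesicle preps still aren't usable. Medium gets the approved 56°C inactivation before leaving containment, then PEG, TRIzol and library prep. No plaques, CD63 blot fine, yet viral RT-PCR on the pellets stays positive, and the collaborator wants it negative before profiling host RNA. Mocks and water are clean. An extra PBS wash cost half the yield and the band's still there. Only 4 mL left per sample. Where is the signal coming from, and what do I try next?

The signal is almost certainly real West Nile RNA. Heating removes infectivity but leaves RNA that amplifies well, and PEG brings it down with the vesicles, so washing loses both. Your clean mocks and water argue against contamination, while CD63 only shows that vesicles are present.

Try adding RNase A before heating. Heat disrupts the virions and exposes their RNA, while the more stable vesicles shield their cargo. Add 1 U/mL to clarified medium without detergent, hold at 56°C for 1 hour, spin at 3,000 g for 15 minutes at 4°C to remove denatured protein, and precipitate the supernatant. Drain well and lyse directly in TRIzol to stop residual RNase. Treat mocks identically, and clear the change with biosafety.

Pilot this on spare medium or small aliquots, comparing untreated, heated and heated plus RNase pellets by plaque assay and viral RT-PCR. If your medium is already heated, check that reheating with RNase works. Some cargo may be lost, so compare a few host RNAs in treated and untreated mocks, and recheck CD63.

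If the band persists, ask why the collaborator needs a negative, since vesicles may carry viral RNA too. If it's for safety, the evidence is your validated inactivation and biosafety sign-off, which should cover the extracted RNA because intact flavivirus genomes can be infectious if transfected. If it's for read depth, run RT-qPCR on existing RNA and sequence one infected and one mock library shallowly. Even at 50% viral reads, you only need twice the depth.

If they need to attribute host RNA to vesicles, try CD63/CD81 bead capture on 1 mL of one inactivated sample, overnight at 4°C, with half going to isotype beads. Compare viral RNA and an abundant host RNA in the input, unbound and bound fractions, then lyse future preps directly on the beads. A large drop in the viral to host ratio means you have a useful cleanup, although it selects a vesicle subset. Signal retained above isotype suggests vesicle association.

To check whether leftover RNA is exposed, split a spare pellet into untreated, RNase, and proteinase K followed by RNase, with a detergent plus RNase control. Protected signal could be either virions or vesicles. I'd skip size exclusion and gradients, since the particles overlap and you can't afford the losses.

My fallback would be to keep the PEG prep, remove viral reads computationally and describe the results as extracellular particle RNA. If viral reads dominate, add custom depletion probes. Either way, propose a minimum host read count as the acceptance criterion.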